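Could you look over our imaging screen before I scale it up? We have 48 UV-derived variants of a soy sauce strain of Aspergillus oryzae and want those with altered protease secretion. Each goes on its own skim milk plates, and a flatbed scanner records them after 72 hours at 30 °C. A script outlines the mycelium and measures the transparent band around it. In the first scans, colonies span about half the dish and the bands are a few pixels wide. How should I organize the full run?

The most useful change is to add a week of refrigeration before the final scan. Your script sees only clearing that lies outside the mycelium, and A. oryzae can cover that ground as quickly as it clears it. A variant that merely spreads faster could be flagged as a poor secretor. Scanning sooner may not rescue it, since young colonies have released little enzyme. At 4 °C, spreading essentially stops while the enzyme already in the agar keeps working outward.

1. Pour plates to one depth with one nitrogen source. Leave out nitrate, which can suppress a weak producer's halo.
2. Pilot the schedule below with the parent and several variants, including the fastest. Image them during refrigeration to verify that edges stay put, a known producer clears beyond its edge, and blank agar remains opaque. Anything that keeps spreading in the cold needs another assay.
3. If the pilot leaves too little open agar, shorten the warm phase. Then fix one schedule for all variants.
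4. Spot about 1,000 conidia on each replicate plate and grow for 3 days at 30 °C.
5. Mark the colony edges and take a reference scan.
6. Keep the plates at 4 °C for 7 days, bagged against drying.
7. Scan on day 10. Export colony diameter C, outer clearing diameter H, and halo width, (H − C)/2. If you switch to casein agar, flood it with 0.4 M trichloroacetic acid just before measuring, which precipitates intact protein and ends the assay.

Use the output as a shortlist. These timings have not been optimized, and it is unknown whether small differences can be resolved, so compare each apparent change with the scatter among parent plates. The cold may also favor enzymes that diffuse well or remain active when chilled. Retest candidates, including those without halos, by assaying supernatants at your process pH and temperature.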